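A layer that stays put while being prepared may leave when the liquid changes, so that later measurements describe only the remainder.

Filtration membranes coated with charged layers and molybdenum disulfide can shed their coating in water if never dried, probably because contact with the support is too loose. Brief, mild drying helps it stay on.

Immune cells lining the cavities of the embryonic mouse brain have no tissue around them. They come away during sectioning and staining, so counts read low unless slices are covered in agarose. Both layers need securing before immersion.

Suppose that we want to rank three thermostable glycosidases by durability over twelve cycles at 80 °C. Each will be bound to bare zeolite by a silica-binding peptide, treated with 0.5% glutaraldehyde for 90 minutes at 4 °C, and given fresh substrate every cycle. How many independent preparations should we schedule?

Here the vulnerable layer is enzyme, and every cycle is another immersion. That treatment leaves roughly half of it removable, so the ranking could reflect retention instead of stability, however many replicates you run. Drying and agarose do not transfer to this system. It needs links between proteins, which in a short, cold step can take about 10% glutaraldehyde.

1. Pilot 0.5%, 3% and 10% for each enzyme, using 100 µL per 5 mg of zeolite, then wash three times.
2. Challenge aliquots and an uncrosslinked control with three five-minute rounds of 1 M betaine, pH 6.
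3. Assay eluates and particles. Choose the lowest concentration that stops elution and preserves activity, expecting about 10%.
4. Cycle three independent preparations at that concentration, and set final replication from their scatter.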